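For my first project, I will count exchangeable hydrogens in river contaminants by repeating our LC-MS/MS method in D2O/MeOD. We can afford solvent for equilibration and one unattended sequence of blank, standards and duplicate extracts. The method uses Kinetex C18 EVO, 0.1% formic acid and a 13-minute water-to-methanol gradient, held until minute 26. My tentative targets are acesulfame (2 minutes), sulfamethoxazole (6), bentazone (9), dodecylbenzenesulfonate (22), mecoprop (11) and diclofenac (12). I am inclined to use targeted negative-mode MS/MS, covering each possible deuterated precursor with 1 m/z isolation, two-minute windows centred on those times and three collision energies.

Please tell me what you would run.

The two-minute windows worry me most, because they come from ordinary solvents and you cannot correct them once the sequence starts. Deuterated solvents alter acid dissociation and can move retention. The early and middle peaks will probably shift only modestly, but dodecylbenzenesulfonate elutes nine minutes into the final hold, where no rising gradient limits a shift. Its late elution suggests ionic retention on the EVO surface, which could be sensitive to the changed acidity. I cannot predict the direction, but it could miss its window in every injection, standards included.

Ordinary formic acid is little threat, since at 0.1% it contributes a tiny fraction of the exchangeable hydrogen. Back-exchange in the source is possible, but your standards will reveal it, and you already cover partly deuterated precursors. Narrow isolation is useful for separating these, although carbon-13 and chlorine-37 peaks will enter the higher channels and need comparing with the standards.

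Remember also that negative ionisation removes one exchangeable hydrogen. Acesulfame, bentazone, mecoprop and dodecylbenzenesulfonate should therefore appear at their usual masses, while diclofenac should gain one unit and sulfamethoxazole two. An unchanged mass is a valid result, and you add one to each shift to obtain the count for the neutral acid. Those two shifting compounds will show whether exchange worked. This leaves only nine likely precursors, with few eluting together, so tight scheduling buys you little.

I would run your targeted sequence with the same isolation and three collision energies, but open the windows to about two minutes either side for the first five compounds and monitor dodecylbenzenesulfonate from minute 13 to the end of the run. Before switching solvents, try that acquisition method on a standard in ordinary mobile phase and confirm that you still get about ten points across each peak where the windows overlap.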